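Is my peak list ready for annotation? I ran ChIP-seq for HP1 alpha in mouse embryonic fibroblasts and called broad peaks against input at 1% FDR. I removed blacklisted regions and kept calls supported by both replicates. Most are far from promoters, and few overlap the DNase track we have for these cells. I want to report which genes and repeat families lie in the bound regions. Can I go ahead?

Real ChIP signal comes from the kind of chromatin the protein occupies, so location can sometimes help distinguish binding from background. For a transcription factor or co-activator that needs exposed DNA, distal calls outside DNase-sensitive regions often fail validation despite a strict FDR. In that setting, you would keep only accessible peaks.

Your protein is HP1 alpha. It recognizes methylated H3K9 and is a core component of heterochromatin, so little overlap with DNase sites is exactly what you should expect. Requiring accessibility would remove much of the binding you set out to describe.

Go ahead with your full reproducible list. Keep the calls as broad domains, intersect them with gene and repeat annotations, and report how much of each feature is covered. For repeat families, compare ChIP with input using the same treatment of multimapping reads in both, and state what that treatment was. Agreement with H3K9me3, if you have a track, makes a sensible routine check. The DNase data can remain descriptive annotation.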